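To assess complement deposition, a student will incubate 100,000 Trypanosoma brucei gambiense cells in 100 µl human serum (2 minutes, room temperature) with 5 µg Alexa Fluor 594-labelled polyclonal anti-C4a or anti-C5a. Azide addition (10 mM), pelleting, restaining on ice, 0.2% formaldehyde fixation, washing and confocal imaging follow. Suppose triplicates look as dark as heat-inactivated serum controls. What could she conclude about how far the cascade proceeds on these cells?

A trypanosome entering serum meets complement and labelled antibody together. If C4 is activated, C4b can attach covalently to the surface while the small C4a fragment diffuses away. If the cascade reaches C5, C5b begins assembling the terminal complex while C5a likewise departs. The antibodies therefore bind free peptides, and perhaps uncleaved precursors, which are discarded with the supernatant. During restaining, the cell carries essentially none of their target. Being polyclonal does not help, because the C4a and C5a sequences are absent from C4b and C5b.

The living cell also sweeps surface-bound complexes into its flagellar pocket for endocytosis. Azide is a poor brake on bloodstream forms, which depend on glycolysis and lack cytochrome respiration, so clearance can continue until chilling. Two minutes at room temperature also allows little time for deposition. Both effects could weaken a real surface signal, but they are secondary here, since even a heavily coated cell would look dark with these probes.

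She could conclude nothing about how far the cascade proceeds. Matching the heat-inactivated control is expected whether activation never starts or runs through C5 cleavage, and the alternative pathway bypasses C4 anyway. She should repeat with antibodies against C4b or C4d, C3b or C3d, and the C5b-9 neoepitope, taking a time course at 37 °C and chilling and washing before staining. Cells known to activate human complement should confirm that each stain works. C4a and C5a are better measured in the supernatant against a serum-only control.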